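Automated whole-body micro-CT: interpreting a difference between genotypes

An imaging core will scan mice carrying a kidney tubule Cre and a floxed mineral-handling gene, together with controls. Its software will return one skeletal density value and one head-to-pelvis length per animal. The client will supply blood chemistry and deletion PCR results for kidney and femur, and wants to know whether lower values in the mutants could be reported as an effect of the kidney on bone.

The software produces its density value by pooling all the bone it detects, and its length by spanning the vertebral column. Wedged or fused vertebrae could alter either number without being flagged, by an amount that has not been established.

A negative femur does not settle the matter. In adult C57BL/6J mice from one γGT-Cre line with floxed Fgfr1, long bone is negative but spine gives an excision signal, although support for that signal is sparse. Most of the knockouts have curly tails, and somewhat under half have deformed vertebrae. The cause is unknown. It is also unknown whether other genes, strains or proximal tubule drivers share the problem, so check the client's cross as follows.

1. Look at each animal's tail and at the X-ray images of its spine. Review the entire cohort, because some mutants may be unaffected.
2. Give the frequency of malformations for each genotype. Request Cre-only controls, and Cre-negative null/flox controls if the design uses a null allele.
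3. Ask for excision PCR on separate kidney, spine and long bone samples from several Cre-positive flox/+ mice, with Cre-negative controls. Mice that inherit an excised allele are positive in all tissues and cannot reveal new deletion.
4. Export limb, spinal and whole-body results separately, and set them beside mineral and hormone values. Do not assume that a PCR-negative limb is normal. The Fgfr1 knockouts above have reduced femoral trabecular bone, also unexplained.

If the spine is negative and normally shaped, release the results with less concern, noting that rare recombined cells can escape bulk PCR. If no spine was sampled, name the tissues tested and state that spinal deletion remains possible.

If it is positive or malformed, suggest first trying an independent driver for the same segment that is negative in spine. A change that persists with a similar renal defect would implicate the kidney. Until then, label spinal values, length and pooled density as potentially confounded, and leave the renal attribution out of the report.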